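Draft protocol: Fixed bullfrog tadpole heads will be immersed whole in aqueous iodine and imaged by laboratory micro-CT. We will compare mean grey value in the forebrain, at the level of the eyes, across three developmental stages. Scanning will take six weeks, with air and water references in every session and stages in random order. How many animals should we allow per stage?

Comments: Scanner drift over six weeks is the natural concern, but your references and random order take care of that.

What bears more on sample size is that the measured region lies between two compact bodies that may concentrate the stain. A very strong absorber removes low-energy X-rays preferentially, leaving a more penetrating beam. The software assumes an unchanged beam, and so assigns too little density to material between such absorbers. This error is local and systematic, so neither calibration nor replication removes it.

Fish lenses take up enough iodine to cause this beam hardening. For tadpoles it is a suspicion, but their lenses grow during development, so older forebrains could read falsely dark. More animals would then only make you more confident of a spurious developmental trend. Settle the preparation before choosing a number:

1. Take baseline scans of spare heads from each stage, remembering that unstained images cannot reveal the problem.
2. In half of them, make a small cut at each corneal margin, sever the lens attachments and lift out both lenses without tugging. Keep the tissue moist, the eye cups seated and the braincase closed.
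3. Stain all heads in 1% iodine and 2% potassium iodide, renewing it and scanning daily. Small fish need about four days, but tadpoles need their own timing.
4. Compare the scans for orbital streaks and a dark band between the eyes. If these accompany the lenses, remove both lenses before staining every study animal, and calculate replication from the variance of heads prepared that way.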